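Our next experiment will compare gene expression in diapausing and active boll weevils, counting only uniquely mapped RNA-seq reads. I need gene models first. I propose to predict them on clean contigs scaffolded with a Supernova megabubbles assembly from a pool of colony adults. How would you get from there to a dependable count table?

Your counts depend on each gene appearing once in the reference. If it appears twice, many of its reads map to both copies and get discarded, so a responsive gene can look silent. Clean contigs don't protect you. In the one weevil species where the effect is established, SSPACE-LongRead with a pooled megabubbles guide leaves most BUSCO genes falsely doubled.

I would prepare linked reads from a single adult and ask Supernova for pseudohap2 output. Take one of the resulting pseudo-haplotypes as the genome itself.

Then ask three questions of it. Are many BUSCOs duplicated? Do some regions have half the usual depth of genomic reads? Is it longer than that adult's k-mer genome size estimate? Use DNA reads for depth, because RNA coverage follows expression. If the answers point to retained alleles, run Purge Haplotigs and ask again. Do the same after any scaffolding, whatever the guide.

When duplication is low and the length fits, predict genes on that assembly and count both groups against those models.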